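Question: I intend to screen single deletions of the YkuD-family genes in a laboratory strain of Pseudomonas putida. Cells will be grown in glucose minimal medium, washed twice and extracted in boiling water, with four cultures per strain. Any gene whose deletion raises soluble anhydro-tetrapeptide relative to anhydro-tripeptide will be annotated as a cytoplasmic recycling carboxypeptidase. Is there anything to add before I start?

Best answer: You are locating a fault by sampling only downstream of it. A downstream pool records everything that happened along the way, so two faults at different points can give one signature.

Your pool is fed by wall turnover. Periplasmic L,D-transpeptidases, which belong to the very family you are deleting, leave tripeptide stems in the wall. Remove one and the released fragments may be richer in tetrapeptide before any of them enters the cytoplasm. That happens in Acinetobacter baumannii, which has a single such enzyme. In your organism it is a suspicion, since paralogs might compensate, but the risk is a set of wall enzymes annotated as recycling carboxypeptidases.

Treat each hit as either kind of enzyme until you have made three checks. Measure UDP-MurNAc-tetrapeptide in the same extracts. Its accumulation would support failed cytoplasmic trimming, although its absence means less if your Mpl ligase rejects tetrapeptides. Profile muramidase-digested sacculi, where fewer 3-3 cross-links and tripeptide stems would implicate a transpeptidase. Then disable muropeptide import, normally by deleting ampG, in both the parent and the hit, and compare cells and supernatants. Reserve the cytoplasmic annotation for genes whose effect on anhydro-tetrapeptide disappears under that block, because a lasting difference suggests that the protein acts before import.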